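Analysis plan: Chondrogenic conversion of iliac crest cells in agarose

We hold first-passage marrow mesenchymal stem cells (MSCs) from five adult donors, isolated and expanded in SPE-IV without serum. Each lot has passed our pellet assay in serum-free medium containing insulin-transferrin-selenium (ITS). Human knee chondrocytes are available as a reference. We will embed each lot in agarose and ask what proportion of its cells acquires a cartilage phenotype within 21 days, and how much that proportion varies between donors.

All MSC disks in the primary analysis will receive 5% SPE-IV at every feed. Pellet medium alone can let these cells die in agarose within ten days, whereas the supplement preserves viability and permits differentiation. Pellets and chondrocytes survive without it, so neither can validate the medium for MSC gels.

1. The induction medium will be high-glucose DMEM containing 5% SPE-IV, 1% ITS, 1% penicillin/streptomycin, 1 mM sodium pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 10 ng/mL TGF-β3 and 50 ng/mL BMP-2. We will not replace SPE-IV with ITS+, since albumin is not known to be what protects the cells.
2. Cells will be embedded at 9 million/mL in 2% low-melting agarose and cultured as 100 µL disks in 24-well plates. Feeds will be daily for three days and every two to four days thereafter.
3. Each donor will also supply disks grown without SPE-IV. On day 10, we will compare live / (live + dead) counts in stained, undigested gels. This check matters because support for the supplement comes from a single laboratory and dose, and the size of the benefit is unknown.
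4. On day 21, each disk will be digested in 500 µL of 100 U/mL agarase for one hour at 37°C. Cells will receive a fixable viability dye and surface integrin α10 stain, followed by fixation, permeabilization and procollagen IIB staining for flow cytometry.
5. Dead cells will be excluded. They may make up about half the sample, possibly through release damage, so this figure will not serve as a measure of culture survival.
6. The primary outcome will be the IIB-positive percentage of live cells, reported per donor, with its range, beside the chondrocyte reference. Total type II collagen would include nonchondrogenic IIA, and α10 alone would undercount conversion. Absent collagen matrix will not count as failure, because the protein may still be intracellular.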